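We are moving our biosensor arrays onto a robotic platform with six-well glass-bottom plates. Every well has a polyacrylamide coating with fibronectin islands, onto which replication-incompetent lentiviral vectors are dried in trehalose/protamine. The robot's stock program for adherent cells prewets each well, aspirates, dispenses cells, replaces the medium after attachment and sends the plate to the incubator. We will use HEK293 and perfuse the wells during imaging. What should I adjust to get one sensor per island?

Delete the prewet, its aspiration and the medium replacement. Together they amount to two rinses, and each can raise cross-contamination on this surface. The suspected cause is that flow lifts vector, or barely attached cells carrying it, onto adjacent islands. Without that disturbance, most vector seems to remain at its printed position, and the coating itself limits where cells grow.

Keep freshly printed plates on ice and run them the same day. Program one slow dispense of cells in complete medium against the wall of each dry well, for roughly 40% confluence, with shaking and in-well mixing turned off. Follow it with a stationary 30-minute hold at room temperature and a smooth transfer to 37 °C and 5% CO₂, still in the seeding medium. Image on day two or three, when the established islands will tolerate your perfusion.

The size of the rinse penalty is unknown, so check it on your robot. Include vector-free islands, run one plate from the same printing through the stock program, and compare the proportion of fluorescent cells on those islands.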